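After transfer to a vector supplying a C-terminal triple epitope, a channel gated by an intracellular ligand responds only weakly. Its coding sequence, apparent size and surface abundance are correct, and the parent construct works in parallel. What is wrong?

Most likely the C-terminal tag itself is interfering with gating. In many channels opened by intracellular ligands, the C terminus forms the binding domain or couples it to the pore, so an extension can impair activation while leaving synthesis and trafficking intact. Human TRPM2, which needs its C-terminal NUDT9H domain for activation by ADP-ribose, reaches the surface but responds weakly with a triple HA tag there, while a single HA largely preserves function.

The quickest test is to restore the native stop codon just before the tag in the new vector. Compare this with the tagged and parent constructs on the same day, ideally applying known ligand concentrations through the pipette or to inside-out patches. Recovery puts the blame on the added tail. A full concentration series also helps, since a rightward shift suggests impaired binding or coupling, while a lower maximum suggests poorer opening or conduction.

If the stop codon rescues it, I would try these in order:

- Shorten the tag by putting a stop codon immediately after the first epitope, and check that it is still detectable. Other channels may not tolerate even one copy.
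- Move the tag to the N terminus, using a single epitope and a short flexible linker, and leave no vector-derived residues at the C terminus. If there is a signal peptide, put the tag after its cleavage site.
- If the N terminus is also sensitive, insert the epitope into a poorly conserved, exposed loop. An extracellular site also allows surface staining of live cells.
- Fall back on the untagged channel, with an antibody against the native protein and a separately translated fluorescent marker. Use an IRES or cotransfection, because a downstream 2A peptide leaves its own C-terminal extension.

If the stop codon does not rescue it, sequence the whole plasmid and check what else differs from the parent, particularly a coexpressed subunit or the marker used to choose cells. Returning to the parent backbone and adding the tag there is then the simplest route.

Make the stop codon control, the shortened tag and the N-terminal version together to save a round of cloning, and check the replacement's ligand sensitivity against the parent before relying on it.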